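In motor learning research, it seems safe to suppose that "reach straight for the target" turns off a person's strategy for countering a rotated cursor. Such trials should then reveal only automatic adaptation. Some strategy probably slips through, however, and makes automatic adaptation look better on a second exposure.

Yeast geneticists place similar trust in glucose to shut down a sugar-controlled gene. Yet if the gene encodes a potent enzyme, growth can suffer on glucose too, probably because a few molecules are still made and each modifies many targets. In both fields, the condition called "off" seems really to be "low".

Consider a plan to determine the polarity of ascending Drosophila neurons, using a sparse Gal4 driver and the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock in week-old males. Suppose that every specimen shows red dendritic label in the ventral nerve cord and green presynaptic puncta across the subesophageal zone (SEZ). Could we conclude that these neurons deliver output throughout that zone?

That conclusion requires undriven cells to contribute nothing, when a trickle of activity can be enough for a sensitive assay. The reporter outside the driver's cells corresponds to the instructed volunteer or the repressed yeast gene. Whatever it produces would be assigned to the ascending neurons, enlarging their apparent territory.

Qualitative observations show that this stock can give aberrant green SEZ staining with unrelated drivers, probably by Gal4-independent expression. Consistency is no reassurance, because each fly inherits the same reporter. But ascending neurons can truly terminate there, so the signal cannot simply be discarded.

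Suspend the claim, and cross the stock to flies without Gal4. Prepare and image both groups side by side under the same settings. Trace the axons in membrane-labeled single-cell clones, and assign output only where puncta follow them in single sections and stand clearly above the control brains.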